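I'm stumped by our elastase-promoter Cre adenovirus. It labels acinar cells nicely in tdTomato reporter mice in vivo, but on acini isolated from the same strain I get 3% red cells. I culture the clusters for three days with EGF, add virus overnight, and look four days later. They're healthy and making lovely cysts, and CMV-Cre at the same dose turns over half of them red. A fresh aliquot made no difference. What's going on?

You're almost certainly adding the virus after the elastase promoter has shut down. Three days with EGF pushes acini well into acinar-to-ductal metaplasia, which is what those cysts are. Your CMV-Cre result shows that entry and the reporter work, and the in vivo labelling vouches for the virus.

Infect straight after isolation, for two to four hours in a small volume with soybean trypsin inhibitor, before any embedding. Withhold EGF for the first 24 to 48 hours so Cre has time to act. After recombination, tdTomato stays on whatever the cells become.

To confirm it, split one preparation, infect on days 0, 1 and 3 with CMV-Cre alongside, and read each four days later. Take RNA for Cela1 at each infection.

- If labelling falls along with Cela1, timing was the problem.
- If day 0 is poor and Cela1 has collapsed by day 1, shorten the digestion and reduce serum to preserve acinar identity.
- If day 0 is poor despite sustained Cela1, try three to five times more virus, since elastase is a weaker promoter than CMV.

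Failing that, label in vivo and isolate the acini a week or so later. CMV-Cre won't substitute for tracing, because it also labels any ductal cells present.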